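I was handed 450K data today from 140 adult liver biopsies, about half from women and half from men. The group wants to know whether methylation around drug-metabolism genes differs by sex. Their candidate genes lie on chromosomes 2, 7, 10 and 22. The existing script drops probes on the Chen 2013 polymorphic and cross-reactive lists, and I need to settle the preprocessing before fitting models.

I should keep the script and filter as usual. A comparison between sexes made me pause, because Chen's polymorphic list has no X or Y entries, even though the cross-reactive one does. If I were testing X sites, I would count each list by chromosome and bring in a recent annotation, expecting it to flag about 150–180 X probes at allele frequencies above 1%. But every candidate here is autosomal, so that gap touches nothing I will test. I'll apply both lists, record the removals and fit the models.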